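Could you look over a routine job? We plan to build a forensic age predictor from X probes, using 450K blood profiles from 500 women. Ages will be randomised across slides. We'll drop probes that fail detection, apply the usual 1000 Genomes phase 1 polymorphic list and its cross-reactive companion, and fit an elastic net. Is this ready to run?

Most people would ask about batch effects, but randomising should keep slide from standing in for age. My concern is that you depend on one corner of a catalogue whose reputation rests on the whole. A catalogue can be enormous and still skip a category, and filtering against it gives no warning.

Every one of your predictors comes from a skipped category. Probes that respond to genotype would remain eligible, and a model you believed free of them could misjudge the ages of women carrying those variants.

Sex-chromosome coverage varies among polymorphic lists, apparently with reference version, so overall removals are no guide to X removals. The one you chose, Chen 2013, has no X or Y entries, even though its cross-reactive companion has both. Before running, match each list to the manifest and tally it by chromosome. Substitute a recent polymorphism annotation that includes the X, and expect about 150–180 X probes to go at minor allele frequencies above 1%. Confirm that loss, and then train the model.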